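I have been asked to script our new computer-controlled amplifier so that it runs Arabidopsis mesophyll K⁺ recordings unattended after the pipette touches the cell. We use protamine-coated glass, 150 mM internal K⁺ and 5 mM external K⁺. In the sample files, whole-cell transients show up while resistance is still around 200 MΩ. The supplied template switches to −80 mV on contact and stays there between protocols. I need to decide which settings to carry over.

So these cells are already open before any gigaseal. Parking them at −80 mV risks an inward current that climbs until I lose them. I'll program 0 mV from before contact, accepting that K⁺ channels stay open. The script should wait for the current to shrink and flatten, usually within ten minutes, then test resistance and access with small steps. Brief negative pulses are fine, with 20–30 seconds at 0 mV between sweeps. Only one laboratory's experience supports this, so I'll watch drift and survival in the first runs.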